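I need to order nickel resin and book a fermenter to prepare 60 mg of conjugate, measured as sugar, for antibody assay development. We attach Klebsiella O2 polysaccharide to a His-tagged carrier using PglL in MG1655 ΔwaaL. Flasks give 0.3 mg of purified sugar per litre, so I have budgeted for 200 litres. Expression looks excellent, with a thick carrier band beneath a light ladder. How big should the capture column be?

Hold the order until you have settled the host, because 200 litres may be far more than you need. Your blot suggests that most carrier has no sugar, and that protein occupies nickel resin too.

MG1655 lacks O-antigen because wbbL is disrupted, but the neighbouring genes survive a waaL deletion. With PglL and O2 glycan, removing them can raise sugar yield by roughly an order of magnitude. The evidence is narrow and some systems convert well without this change, so budget from your own pilot.

1. Repeat the anti-His blot without saturation. Divide the background-corrected signal of the whole ladder by that of ladder plus unmodified band. Verify the ladder with O2 antiserum and a culture lacking PglL. If conversion is high, keep the host and skip to step 5.

2. Establish that the polymer is made by immunostaining a WaaL-positive strain carrying your cluster. This tests synthesis only.

3. For low conversion, delete the five genes from wbbH through wbbL using lambda Red, then remove the marker. Retain wecA and precursor genes, and check that your pathway needs none of the deleted enzymes.

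4. Grow both hosts with the same plasmids. Induce at OD600 0.6-0.8 with 1 mM IPTG for 10-12 hours at 30 °C, and measure conversion again.

5. Purify a pilot batch from each candidate host, recording conjugate sugar and total tagged protein per litre. A better fraction alone could just reflect less carrier. If conversion remains poor, investigate glycan supply and expression balance before scaling.

6. Divide 60 mg by the final host's purified sugar yield to get culture volume. Multiply that volume by the tagged protein loaded per litre, then divide by the resin's dynamic binding capacity for your material. That gives bed volume. Add a margin, and confirm the yield under fermenter conditions.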